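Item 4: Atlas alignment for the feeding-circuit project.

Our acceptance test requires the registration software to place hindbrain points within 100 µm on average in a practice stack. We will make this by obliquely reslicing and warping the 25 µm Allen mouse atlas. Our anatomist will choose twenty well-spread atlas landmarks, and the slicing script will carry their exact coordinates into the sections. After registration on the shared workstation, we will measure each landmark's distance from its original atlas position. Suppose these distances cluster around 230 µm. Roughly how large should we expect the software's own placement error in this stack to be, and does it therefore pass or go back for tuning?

The issue is whether anything other than the software contributes materially to the 230 µm. In many registration tests something does, because a person must identify each landmark again in the sections, and that uncertainty is charged to the algorithm. To rescue a 100 µm result here, an independent error would have to be roughly 207 µm, assuming the two add in quadrature.

This design has no such source. The anatomist chooses each point once, in the atlas, and the script carries its exact coordinates forward. A point placed slightly off the intended nucleus is still a known point with a known destination. Rounding to 25 µm voxels contributes about 12 µm, which changes the estimate by less than a micrometre when removed in quadrature.

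The strongest remaining defence is that the reference itself is wrong, since a mismatch of origins could displace every point by a similar distance. But the points start and finish in the same atlas, their transfer is stated to be exact, and swapped axes or mistaken units would usually produce much larger, position-dependent errors. Similar distances alone are no evidence of a bookkeeping fault, because a misplaced section plane would also produce them, and that is the software's error.

Nor does sampling offer an escape. Twenty well-spread points clustered around 230 µm are not plausibly drawn from a stack averaging below 100 µm. Sharing the workstation affects running time, not geometry. If anything, images derived from the atlas itself make an easier target than real tissue.

Expect the software's own mean placement error in this stack to be about 230 µm, more than twice the limit. It fails the acceptance test and goes back for tuning. I am confident of that reading.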